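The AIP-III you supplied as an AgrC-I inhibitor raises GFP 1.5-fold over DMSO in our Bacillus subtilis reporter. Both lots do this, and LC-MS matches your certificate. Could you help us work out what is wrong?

The peptide is probably fine. AIP-III inhibits AgrC-I in Staphylococcus aureus but can activate it in B. subtilis, for reasons that remain unclear. Basal AgrA activity can also limit the whole window to about twofold, so 1.5-fold may be most of a full response. Was AIP-I present, and what does it give alone?

On one plate, titrate AIP-III from 0.1 nM to 10 µM, alone and with just-saturating AIP-I. Include a full AIP-I curve, cell-free wells and, if available, a reporter lacking AgrC. Match DMSO throughout and follow GFP and OD over time.

1. Partial agonism gives an AgrC-dependent rise alone and lowers the AIP-I response only to that plateau, so inhibition may be slight or undetectable.
2. A growth or background effect persists without AgrC or disappears after OD correction. Subtract the autofluorescence of reporter-free cells and compare at matched OD during exponential growth. If basal GFP is high, try lowering AgrC/AgrA expression.
3. Excess AIP-I could mask inhibition, though it would not explain the rise. Reduce it, keeping its signal above the AIP-III plateau, and add AIP-III first or simultaneously.

Use fresh dilutions from DMSO, since the thiolactone hydrolyses in alkaline solution. Switch your inhibitor control to AIP-II, an AgrC-I inverse agonist that should read below DMSO. Then test AIP-III in a group I S. aureus reporter, since even Bacillus carrying the whole operon can miss its inhibition. Inhibition in S. aureus points to the Bacillus system, while failure in both warrants sending us the curves and lot numbers.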